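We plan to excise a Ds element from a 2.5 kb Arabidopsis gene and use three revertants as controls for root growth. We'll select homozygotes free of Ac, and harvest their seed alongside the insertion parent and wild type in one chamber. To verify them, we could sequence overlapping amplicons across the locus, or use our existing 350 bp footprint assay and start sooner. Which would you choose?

Seed history is the usual worry with root assays, but your common harvest takes care of that.

The choice turns on whether a neatly healed cut vouches for the DNA around it. It may not, because the machinery that heals it probably can introduce changes some distance away. An assay centred on the cut would pass those chromosomes as normal.

The warning comes from limited evidence in Drosophila, where a P element can leave no trace at its site while the line carries an indel of a few bases 1–2 kb away. Ds breaks are processed differently, so I can't say that this happens in your plants. If it does, your footprint assay would approve a mutant as a control, and its abnormal roots could persuade you that the insertion was never responsible.

With just three lines, I would choose the overlapping amplicons and withhold the word "precise" until they are read. Include the promoter, the entire transcript and at least 2 kb in both directions from the Ds site. Sequence even the products of expected length. Run the insertion parent and your own wild type too, since a mismatch to the published genome could be an old polymorphism. Repeat the PCR for anything unique to a revertant, however small and even outside the exons, and take forward only lines with no confirmed new change.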